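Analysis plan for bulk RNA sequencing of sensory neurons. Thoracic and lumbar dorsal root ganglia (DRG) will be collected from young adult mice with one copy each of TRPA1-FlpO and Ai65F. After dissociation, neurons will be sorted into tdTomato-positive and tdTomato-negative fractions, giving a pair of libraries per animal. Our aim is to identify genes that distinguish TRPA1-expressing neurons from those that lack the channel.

The dark fraction cannot be assumed to lack TRPA1. This cross marks only about one in seven cultured DRG neurons that respond to the TRPA1 agonist allyl isothiocyanate (AITC), although it marks nearly all responders in intact vagal ganglia. The red fraction should be largely genuine, but most responders would enter the other tube and dilute the differences we seek. Validation will therefore precede library preparation.

1. We will image ganglia from experimental mice and single-copy Ai65F mice without Flp at identical settings, with wild-type tissue to show autofluorescence. The same genotypes will set the sorting gates.
2. Only signal absent from reporter-only mice will be credited to the driver.
3. As the decisive check, we will record responses to 100 µM AITC in both red and dark neurons, in intact ganglia where feasible and in the dissociated preparation. We will calculate red responders divided by all red neurons, and red responders divided by all responders. Both ratios must be high. We expect the first to be around 0.8 to 0.9 and the second to be low.
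4. If many responders are dark, a second reporter will show whether the shortfall is specific to Ai65F. We do not expect a rescue from FLTG, which also labels DRG sparsely with this driver.

If missed cells are confirmed, we will breed homozygous TRPA1-FlpO mice and repeat step 3.

Is a second driver copy certain to solve the problem? No. A shortage of Flp is only a conjecture, and homozygosity has not been shown to improve labeling here.

We will therefore analyze the fractions as TRPA1-positive and TRPA1-negative only if both ratios are high in the genotype being sorted. Otherwise, we will collect neurons according to their AITC responses and compare responders with nonresponders.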